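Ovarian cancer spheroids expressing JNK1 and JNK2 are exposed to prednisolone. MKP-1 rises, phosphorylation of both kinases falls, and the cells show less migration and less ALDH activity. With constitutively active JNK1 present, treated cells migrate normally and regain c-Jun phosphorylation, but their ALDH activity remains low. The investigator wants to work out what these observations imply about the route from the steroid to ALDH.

Two kinases lost activity, and just one was restored. To see what follows, approximate an output as

Y = aJ₁ + bJ₂ + cP,

where J₁ and J₂ are the isoform activities, P is another pathway, and a, b and c are their weights. Treatment changes the output by

ΔY = aΔJ₁ + bΔJ₂ + cΔP.

An ideal JNK1 rescue sets ΔJ₁ to zero, leaving bΔJ₂ + cΔP. Persistent ALDH suppression could therefore come from either term. Migration and c-Jun have their own weights, so their recovery says nothing about b for ALDH. Replication merely measures the same sum more precisely.

Separating the terms requires new perturbations. Knock down each isoform alone, verifying specificity and measuring both outputs, to probe a and b. Combine knockdowns if neither acts, since redundancy breaks this additive approximation. Use two distinct pan-JNK inhibitors without steroid to test the family's total contribution. Deplete the glucocorticoid receptor and MKP-1 in turn during treatment to test the upstream link, remembering that MKP-1 also targets ERK and p38.

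If these results converge on JNK2, its role is probable, and active JNK2 should restore ALDH. If verified family inhibition does nothing, or restoring both isoforms fails, favor P.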